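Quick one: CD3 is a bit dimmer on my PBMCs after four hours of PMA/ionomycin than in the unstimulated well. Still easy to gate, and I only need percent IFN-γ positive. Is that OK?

Yes, that's fine. PMA/ionomycin commonly causes some CD3 downregulation, and it won't affect your percent IFN-γ positive as long as the T cells still separate clearly. Just draw the CD3 gate wide enough to include the dimmer cells in the stimulated well, since they can include responders.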